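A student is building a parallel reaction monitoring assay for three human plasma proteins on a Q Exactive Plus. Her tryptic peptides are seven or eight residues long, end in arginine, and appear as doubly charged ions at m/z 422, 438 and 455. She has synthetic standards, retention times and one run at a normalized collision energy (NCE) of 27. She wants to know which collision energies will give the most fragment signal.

**Which energy should she try first?**

She should enter a direct collision energy (CE) of 10, the lowest the instrument allows, because peptides like hers usually do best at 10-12. The conversion for doubly charged ions, CE ≈ NCE × (m/z ÷ 500) × 0.9, turns NCE 27 into about 21. That is roughly double the likely optimum, so even a search a few units below it overshoots. These peptides probably cleave so easily that extra energy destroys useful fragments.

**How should she continue, and what if no peak appears?**

She should add 2 per injection until signal clearly falls, plotting about ten of the strongest fragments individually and summed. A curve that only declines is a valid result. She should report its maximum as lying at the instrument limit, since the true optimum could be lower.

**What settles the final value?**

Her own curves do, because the guidance rests on few peptides and one instrument. She should choose a fragment free of interference in plasma digest, reselect CE from its curve while keeping measurable qualifiers, and compare against NCE 27 in triplicate.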